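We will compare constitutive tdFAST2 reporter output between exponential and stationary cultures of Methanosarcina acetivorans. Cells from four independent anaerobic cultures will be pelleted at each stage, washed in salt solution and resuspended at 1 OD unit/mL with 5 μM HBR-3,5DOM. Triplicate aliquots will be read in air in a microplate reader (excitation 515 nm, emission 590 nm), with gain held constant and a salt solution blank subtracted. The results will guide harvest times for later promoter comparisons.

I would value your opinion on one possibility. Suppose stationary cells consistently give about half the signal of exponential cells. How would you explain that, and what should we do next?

My first question is whether anything besides the tag contributes light, since a salt blank removes neither cell fluorescence nor free dye. Methanogens fluoresce strongly through F420, especially once air oxidises it, but it absorbs near 420 nm and is barely excited at 515 nm. Unbound HBR-3,5DOM is very dim and is equally concentrated in every well. A constant background would also shrink the difference between stages. To create a twofold drop, background would have to make up at least half the exponential signal and change with growth phase, which seems unlikely. Any resorufin from resazurin in the medium could emit here, but washing should remove nearly all of it.

Then I consider the handling. Air stops these cells growing, but FAST needs no oxygen-dependent maturation and binds its dye quickly, so a prompt reading reflects protein already present. The dye should be in ample excess at this density. The wash could burst cells with only an S-layer for protection, but an osmotically matched solution is unlikely to strip half the reporter from one stage alone.

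Finally, OD measures scattering, so changes in cell size or clumping alter how much material goes into each well. That could shift the exact ratio, though a full twofold error would probably require obvious aggregation or many dead cells.

I would therefore read this as a real fall in functional reporter per unit biomass. A constitutive promoter still depends on the cell's capacity for transcription and translation, which drops as substrate runs out, while protein turnover continues. The measurement doesn't separate reduced synthesis from degradation, but your harvest decision doesn't require that. I would harvest all promoter comparisons in a fixed mid-exponential OD window, after a short time course to locate the plateau in signal. I'd also include reporter-free cells with dye to set the detection floor for weak promoters.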